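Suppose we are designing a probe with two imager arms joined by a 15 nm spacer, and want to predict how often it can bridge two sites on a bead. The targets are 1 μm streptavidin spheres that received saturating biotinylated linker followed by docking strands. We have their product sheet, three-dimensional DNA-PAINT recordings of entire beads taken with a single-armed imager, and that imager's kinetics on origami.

Every accessible site produces binding events at a predictable rate, while an unreachable strand produces none. At low occupancy, imager concentration c and recording time t give n = k_on × c × t visits per site. Thus N sites yield E ≈ Nn events, and N ≈ E/n.

Obtain E by merging successive localizations of each spot across the whole bead, with n near one. Visits are random, leaving some sites unseen and others seen repeatedly. Therefore, simulate E over a range of N with the imager's on-rate and off-rate, and invert the relation. Half the recording should return the same N.

For randomly placed sites on a sphere of diameter d, the chance of a neighbor within reach r is about 1 − exp(−Nr²/d²). Nominal capacity, 3 × 10⁵, makes bridging look certain. Accessible counts can be a thousandfold lower, and a hypothetical N of 300 gives only about 7%.

That shortfall is known from one product, so use your measured N. It is origami-equivalent, and a slower true on-rate would mean more sites.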